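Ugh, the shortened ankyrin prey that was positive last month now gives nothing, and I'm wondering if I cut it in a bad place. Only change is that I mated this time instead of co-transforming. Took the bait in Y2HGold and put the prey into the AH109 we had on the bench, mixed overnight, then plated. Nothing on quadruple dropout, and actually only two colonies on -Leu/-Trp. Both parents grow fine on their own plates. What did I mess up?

Y2HGold and AH109 are both mating type a, so they can't mate with each other. The giveaway is the nearly empty -Leu/-Trp plate, which only selects for having both plasmids and should grow well whether or not the proteins interact. This experiment says nothing against your truncation, and if it's the same construct that was positive last month, that result still stands.

There are two easy fixes:

- The quickest is to co-transform bait and prey into Y2HGold, using about 100 to 200 ng of each. Plate on -Leu/-Trp, allow three days at 30 °C, then spot several colonies onto quadruple dropout. You can also just transform the prey into your existing bait strain.
- If you want to mate, which pays off with lots of pairs, put the prey into Y187, which is mating type alpha. Mix a fresh colony of each parent in 0.5 ml of 2x YPDA and shake at about 200 rpm and 30 °C for 20 to 24 hours. Plate 100 µl of 1:10, 1:100 and 1:1,000 dilutions on -Leu/-Trp, then test the diploids on quadruple dropout.

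Either way, include the shortened prey with empty bait vector, the bait with empty prey vector, and a known positive pair, ideally your bait with the longer ankyrin. Bin the two colonies you got, since they could be rare matings or contaminants and aren't worth sorting out.

With Y187 you should get hundreds of colonies or more at the lower dilutions. If those diploids grow poorly on quadruple dropout, try -Leu/-Trp/-His alongside the same negative controls, because a weak interaction can read out less strongly in diploids than in co-transformed haploids. I'd only revisit the cut if the short prey also fails by co-transformation while the longer one works. In that case, sequence the plasmid and check expression by blot before moving the boundary.

It's worth writing the mating type on the strain plates, as AH109 will catch the next person too.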